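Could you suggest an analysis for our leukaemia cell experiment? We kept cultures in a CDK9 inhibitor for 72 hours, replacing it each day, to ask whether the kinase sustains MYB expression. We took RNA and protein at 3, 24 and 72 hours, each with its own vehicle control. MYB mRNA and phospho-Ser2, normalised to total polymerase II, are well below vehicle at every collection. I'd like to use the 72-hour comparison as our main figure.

Go ahead with that figure. A late sample can mislead when phosphorylation recovers despite redosing, or when a transcript rebounds although phosphorylation remains low. The safeguard is to measure both within hours of dosing and again at the end. You have done so, and both fell early and stayed down.

1. Calculate MYB fold changes against time-matched vehicle, using stable references.
2. Plot the 72-hour result with a confidence interval across independent cultures, and include the earlier data and blots as support.
3. Conclude that inhibition lowers MYB, consistent with CDK9 sustaining its expression, directly or indirectly.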